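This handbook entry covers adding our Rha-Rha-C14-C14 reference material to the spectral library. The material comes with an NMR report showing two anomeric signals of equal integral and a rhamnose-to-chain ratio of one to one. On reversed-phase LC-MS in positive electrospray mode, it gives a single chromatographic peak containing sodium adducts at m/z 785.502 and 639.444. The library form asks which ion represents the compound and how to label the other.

1. Read the NMR report first. In unknown samples, a weak heavier ion coeluting with a mono-rhamnolipid may reflect rhamnose addition in the source. Here, NMR establishes two sugars before ionization, so that concern does not apply.
2. Enter 785.502 as the parent sodium adduct, because it matches the established compound.
3. Label 639.444 as an in-source fragment, because it shares the peak and is lighter by one rhamnosyl residue, 146.058 Da.
4. Save one record with its retention time, since both ions come from one substance. No further testing is required.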